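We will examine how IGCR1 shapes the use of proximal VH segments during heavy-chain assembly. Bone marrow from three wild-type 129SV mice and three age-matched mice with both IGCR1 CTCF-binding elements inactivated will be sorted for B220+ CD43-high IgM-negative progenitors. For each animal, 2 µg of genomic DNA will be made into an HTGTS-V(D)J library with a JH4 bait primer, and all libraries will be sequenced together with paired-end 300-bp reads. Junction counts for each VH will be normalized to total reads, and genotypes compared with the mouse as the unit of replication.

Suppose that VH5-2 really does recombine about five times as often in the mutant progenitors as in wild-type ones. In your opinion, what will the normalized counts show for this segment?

A VH5-2 junction begins in a progenitor that may then survive, divide, die or leave the sorting gate. Selection on heavy-chain protein could therefore separate junction abundance from recombination frequency. However, B220+ CD43-high IgM-negative cells largely precede pre-BCR-driven expansion, nonproductive junctions are also counted, and VH5-2 heavy chains often pair poorly with surrogate light chain. Selection would have to differ severalfold between genotypes to erase the effect, which is unlikely for the same segment in this early gate. Comparing productive and nonproductive junctions offers a check.

The junction next enters the DNA sample, where 2 µg represents roughly 300,000 cells, ample for a frequently used segment. The bait recovers joins to JH4, leaving behind those to JH1–3 and any VH-to-D intermediates not yet joined to a JH. This would distort the ratio only if the mutation substantially changed JH choice among VH5-2 joins, and IGCR1 chiefly controls access to the upstream VH segments. Amplification and mapping losses affect the same sequence in both genotypes and should largely cancel.

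Finally, the count is divided by total reads. A denominator containing only VDJ junctions would compress the increase, because VH5-2 already makes up an appreciable share of them. Total reads also include DJH joins and unrearranged JH4 sequence, so an allele that acquires VH5-2 mostly moves between read categories without enlarging the total.

The normalized VH5-2 counts should therefore be roughly fivefold higher in the mutants, giving a fair reflection of the increased recombination.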